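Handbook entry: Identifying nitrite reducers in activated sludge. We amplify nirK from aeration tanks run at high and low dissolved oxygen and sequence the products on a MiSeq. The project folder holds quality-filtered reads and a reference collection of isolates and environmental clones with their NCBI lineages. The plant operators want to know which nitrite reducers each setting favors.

Most people first train a naive Bayesian classifier on the NCBI lineages. But nirK clades cross phyla, so similar references carry unrelated names, bootstrap votes scatter, and many OTUs can stop at Bacteria.

1. Assign each reference gene copy to a published clade using a protein tree, because organism names cannot predict clades. Mark doubtful placements unassigned.
2. Keep clones that fall within clades, padding their missing ranks, since they may be your reads' nearest relatives.
3. Prefix every rank with the clade, as in `CladeX_Bacteria;CladeX_Phylum;` and onward to genus. This step matters most, because votes can now accumulate for a clade despite disagreement about phylum.
4. Cluster with OptiClust at 97%. Greedy clustering can merge distinct sequences, coarsening names and hiding oxygen effects.
5. Run classify.seqs on the representatives, starting at a permissive bootstrap cutoff of 50. Report the clade and deepest supported taxon.
6. Compare with identical unprefixed references and measure errors on held-out sequences, because gains in accuracy are unproven.
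7. Test the full table across about ten rarefactions to reveal unstable results.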